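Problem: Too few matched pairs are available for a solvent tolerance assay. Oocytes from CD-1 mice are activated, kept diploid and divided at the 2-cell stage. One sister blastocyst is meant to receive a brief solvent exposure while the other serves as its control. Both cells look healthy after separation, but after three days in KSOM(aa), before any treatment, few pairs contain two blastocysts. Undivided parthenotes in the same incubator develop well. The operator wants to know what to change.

Suspect the medium first. Separated parthenote blastomeres can largely fail in KSOM(aa) that supports both intact parthenotes and split fertilized embryos. Healthy controls therefore do not clear the medium, and survival just after separation says little about later growth.

1. Obtain SAGE 1-Step and at least one other commercial single-step human IVF medium, such as Global, G-TL, CSC or GM501. None is an established winner.
2. Allocate about 25 split parthenotes to each medium from shared activation batches. Add a KSOM(aa) arm to test the diagnosis. Include intact parthenotes and, ideally, split fertilized embryos.
3. Separate cells within five hours of first cleavage. Place each in 75 µL in a round-bottomed 96-well plate. Incubate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
4. Record pairs with two, one or no blastocysts in each medium. If only split parthenotes fail, try another medium before retraining the operator.
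5. Choose a medium by q, the fraction of surviving pairs giving two blastocysts. For N assay pairs, collect N/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, and r is pair recovery through imaging. Use a lower confidence bound for q.
6. Stain some untreated pairs for NANOG, SOX17 and CDX2, and divide the higher sister's count by the lower for each lineage. Ratios near two for epiblast and one for trophectoderm are expected, so epiblast imbalance alone indicates neither poor culture nor toxicity. Compare ratios with random binomial partitioning, since small counts inflate them, and list zeros separately.

This failure is known from one laboratory using B6C3F1 oocytes, homemade medium and atmospheric oxygen, and its cause is unknown. CD-1 oocytes, commercial KSOM(aa), low oxygen and microdrops remain untested, so confirm the remedy with the pilot.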